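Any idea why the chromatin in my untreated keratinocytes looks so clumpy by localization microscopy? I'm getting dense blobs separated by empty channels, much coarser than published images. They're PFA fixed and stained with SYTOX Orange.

My first suspect is too many molecules on at once, since overlapping spots get fitted toward dense regions, creating blobs and emptying the gaps. Compare a confocal image of your fixed cells in PBS with live Hoechst-stained cells.

1. If both look smooth, check the raw frames for overlap. Reduce SYTOX Orange until blinks are separate (try 0.1 to 1 nM for transient binding), collect at least 30,000 frames, and use multi-emitter fitting.
2. If only the fixed cells are clumpy, suspect osmotic stress or drying. Add fresh, methanol-free 4% PFA in 1x PBS for 10 minutes immediately after removing the medium.
3. If clumps appear only in imaging buffer, check its pH and remake it, since glucose oxidase mixtures acidify and a sudden drop to around pH 4 or below can shrink even fixed nuclei.
4. If live cells are clumpy too, they may be differentiating or senescent, so try a subconfluent, earlier passage.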